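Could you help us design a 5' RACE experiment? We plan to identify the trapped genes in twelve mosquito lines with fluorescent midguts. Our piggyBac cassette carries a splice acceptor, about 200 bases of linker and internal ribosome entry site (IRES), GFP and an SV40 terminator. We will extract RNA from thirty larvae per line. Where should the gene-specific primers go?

You are designing primers from a DNA map, but using them on RNA that the cell has processed. A detector suited to one form of a target can overlook another, making it seem absent. Microscopists meet this when SiR-actin, a good actin stain in animal cells, barely labels the archaeon Lokiarchaeum, probably because its actin differs.

Your alternative form would be a differently spliced message. If it lacked your primer sites, you would get nothing, or recover only a minority transcript that made the design look correct.

A trap can fluoresce well while splicing skips the designed acceptor for a cryptic one just before the reporter, discarding linker and IRES. This is known from only one mosquito construct, but it is easy to allow for, because every message that makes GFP must keep the GFP coding sequence.

Put all three antisense primers there. Counting from the start codon, try 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence even unexpectedly short products, and find the real junction by reading upstream from GFP until the cassette match ends.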